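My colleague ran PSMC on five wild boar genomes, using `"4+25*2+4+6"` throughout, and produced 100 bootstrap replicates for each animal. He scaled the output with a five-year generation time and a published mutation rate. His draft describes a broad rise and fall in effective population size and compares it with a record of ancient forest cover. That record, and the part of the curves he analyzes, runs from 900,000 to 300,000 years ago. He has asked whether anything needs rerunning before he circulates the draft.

A rise and fall in a PSMC plot deserves suspicion when it occupies one interval near the present. Such a peak may come from leaving the first interval merged or from splitting it, and animals of the same species can respond in opposite ways. In that situation, one compares the unsplit run with versions beginning `2+2` and `1+1+1+1`, then chooses for each genome whichever best suppresses isolated spikes.

The youngest point in this analysis is 60,000 generations old. The intervals that those alternatives subdivide are far younger and contribute nothing to the forest comparison. One pattern for all five boar is appropriate, and no reruns are needed.

He can read the curves in the ordinary way, checking that the broad feature is shared among animals and supported by the bootstraps. The draft should acknowledge that changes in population structure can resemble changes in size. It should also show how far the dates move under other plausible mutation rates, since any match to forest cover depends on that scaling. With those qualifications, it is ready to circulate.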